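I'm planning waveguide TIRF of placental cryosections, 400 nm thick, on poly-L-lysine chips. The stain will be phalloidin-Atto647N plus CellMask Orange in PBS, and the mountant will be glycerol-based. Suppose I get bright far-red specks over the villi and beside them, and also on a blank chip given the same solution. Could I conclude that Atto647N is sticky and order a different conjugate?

Best answer: Look at what your blank would receive. It gets both labels, just as the specimen does. Whenever a control keeps two ingredients together, it cannot tell you whether one is at fault or whether the trouble needs both. The colour of a deposit only identifies something that ended up in it.

Your blank would show that specks can form without tissue, and no more. On these chips, phalloidin with CellMask produces dense spots of actin label, whereas phalloidin alone does not. Nobody has established why. The Atto565 conjugate does it too, so you could buy a new reagent and still overcount actin.

The pairing is what you should test. Image a phalloidin-only section and a co-stained one at identical settings. The specks should be absent from the first, and if they aren't, look for another cause. Exclude scattered dense spots from any co-stained images, describing them as probable co-staining artifacts.

For the real experiment, put adjacent sections on separate chips. Give one phalloidin at 1:100 and the other CellMask at 1:2,000, for 15 minutes, then wash twice for 5 minutes. The membrane dye does coat the chip on its own, so bleach through the waveguide until the background beside the tissue is steady, and then record.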